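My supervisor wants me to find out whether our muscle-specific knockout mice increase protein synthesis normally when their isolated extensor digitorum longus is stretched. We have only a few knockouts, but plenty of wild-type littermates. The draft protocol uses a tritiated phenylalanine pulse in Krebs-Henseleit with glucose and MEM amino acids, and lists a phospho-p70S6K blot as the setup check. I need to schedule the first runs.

The counts will come from ribosomes putting labeled phenylalanine into protein, while the bands will come from a kinase acting upstream. Those events can part company. In the draft's buffer, even normal muscle can show the phosphorylation response with no detectable extra synthesis. I could pass the setup check, spend every knockout, and find both genotypes flat.

So I'm rewriting the protocol around DMEM with 25 mM glucose, from mounting onward, for blots and labeling alike. My setup check will be increased incorporation in wild types. The case for DMEM hasn't been widely tested, which is another reason to start with the animals I can spare.

I'll give them 30 minutes to settle and 90 minutes of intermittent 15% stretch or rest, changing medium each half hour. The final half hour gets 2.7 mM phenylalanine with tracer at 10 µCi/mL. I'll divide protein cpm/mg by medium cpm/nmol and by 0.5 hours. Once stretch clearly raises that rate, I can calculate group sizes and book the knockouts.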